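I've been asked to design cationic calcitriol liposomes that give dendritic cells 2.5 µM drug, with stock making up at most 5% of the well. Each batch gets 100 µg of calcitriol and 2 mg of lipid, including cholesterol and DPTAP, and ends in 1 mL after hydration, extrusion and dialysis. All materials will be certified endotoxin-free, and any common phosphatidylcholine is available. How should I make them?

Accidental maturation by endotoxin is the standard fear with these cells, but the certified materials address that. What needs thought is that I have a ceiling on volume, while my stock's strength depends on how much drug the vehicle holds through cleanup. Even a greasy molecule can be a poor guest in a greasy host, and if it washes out, I can only add so much extra suspension.

A twentyfold dilution means I need 50 µM stock. Complete retention would give 240 µM, so the membrane must keep over a fifth, or my target is unreachable.

That decides the lipid. With cholesterol present, saturated DSPC retains roughly 2% of calcitriol, probably because its chains pack too closely, and going anionic doesn't help. I'd have 5 µM. Unsaturated DOPC retains roughly 60%, giving about 145 µM, or under 2% of the well. I'll build the film on DOPC. Since size and zeta potential look alike either way, I'll measure each dialysed batch by reversed-phase chromatography and pipette according to that.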